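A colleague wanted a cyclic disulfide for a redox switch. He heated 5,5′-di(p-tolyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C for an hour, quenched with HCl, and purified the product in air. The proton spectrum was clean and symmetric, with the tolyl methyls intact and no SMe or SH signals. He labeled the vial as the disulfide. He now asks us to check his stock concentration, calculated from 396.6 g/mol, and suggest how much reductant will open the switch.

Neither calculation is useful until he knows how many sulfurs the compound contains. His conditions can remove one sulfur from a 2,2′-bis(methylthio)biaryl and give mainly the dibenzothiophene, which should be his leading candidate. It would also be symmetric and lack SMe and SH signals. At 364.5 g/mol, it would make his stock about 9% more concentrated than he thinks. Far more seriously, it would have no sulfur–sulfur bond to open.

He should first obtain an accurate mass using soft ionization. From the starting monoisotopic mass of 426.148, subtracting 28.031 gives the dithiol near 398.12, subtracting 30.047 gives the disulfide near 396.10, and subtracting 62.019 gives the dibenzothiophene near 364.13. These neutral values need adjusting for any adduct. Sulfur analysis will settle matters if the loss might have occurred in the instrument.

While waiting, he should reopen his spectrum and find the protons ortho to the central biaryl bond, which are split by no more than about 2 Hz. A signal well above δ 8 in CDCl₃ suggests the bay protons of a planar dibenzothiophene. A twisted disulfide with similar substituents should appear further upfield.

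He can also expose a little material to borohydride. A disulfide should give a thiol that can be reoxidized, while a dibenzothiophene should survive. An unchanged sample is therefore no reason simply to add more reductant.

To confirm ring closure firmly, he should compare spectra with an authentic sample, made by 2,8-dibromination of dibenzothiophene, Miyaura borylation, and Suzuki coupling with 4-bromotoluene.

The closure has little precedent, and its scope and temperature threshold are unknown, so his batch may yet contain both sulfurs. If it proves to be the disulfide, his concentration stands and he can titrate the reductant. If a sulfur is missing, he should try shorter or cooler demethylations, following the sulfur count, before attempting any switching.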